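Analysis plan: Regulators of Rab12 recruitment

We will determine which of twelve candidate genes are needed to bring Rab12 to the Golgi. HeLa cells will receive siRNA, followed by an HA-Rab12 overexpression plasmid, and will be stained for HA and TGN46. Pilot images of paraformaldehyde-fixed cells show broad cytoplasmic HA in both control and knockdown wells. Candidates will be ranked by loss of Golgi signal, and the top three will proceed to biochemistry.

Ranking will use cells extracted before fixation. Otherwise, soluble Rab12 overlies the Golgi irrespective of the tagged terminus, and a knockdown that abolishes recruitment could score as inactive.

Live cells will be washed twice in chilled acetate buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate) and exposed to 40 µg/mL digitonin in that buffer for 5 minutes on ice. A wash, 5 minutes in 5× buffer and a final wash will precede fixation.

Because reproducibility across laboratories is mixed, we will first verify cytoplasmic GFP washout, preserved TGN46 morphology and negative untransfected cells, with unextracted wells alongside. If control cells lose all HA, 1× buffer will replace the high-salt incubation.

Each score will be background-subtracted HA intensity within the TGN46 mask, divided by the corresponding value for nontargeting siRNA. Unextracted wells will flag knockdowns that simply lower expression. Hits will be reported as reducing extraction-resistant Golgi Rab12, without inferring the membrane-bound fraction in living cells.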